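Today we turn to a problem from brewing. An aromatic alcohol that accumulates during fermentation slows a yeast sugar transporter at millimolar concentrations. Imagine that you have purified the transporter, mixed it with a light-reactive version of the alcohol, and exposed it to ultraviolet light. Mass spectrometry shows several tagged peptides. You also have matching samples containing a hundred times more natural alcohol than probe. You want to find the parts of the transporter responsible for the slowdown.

The customary move is to keep only the tags that the natural alcohol blocks, and that can throw away real sites. Competition depends on each concentration divided by its dissociation constant. If the probe binds a hundred times more tightly, your hundredfold excess merely draws level, and at least half the labeling survives. A roomy pocket might even hold both molecules. Blocking therefore promotes a candidate, while failure to block leaves the question open.

So gather a second kind of evidence. Vary the probe over its active range, and plot the tagged share of each peptide's total peak area. Look at the shape. Two curves can finish at the same height although one flattened early and the other is still climbing, and you should prefer the one that flattened.

Among sites tagged at low concentration, take the blocked ones first. Take reproducible unblocked ones next, provided that structure, simulation or function points to a pocket. Model both molecules there, remembering that the tag can land a helical turn or two away. Finally, alter the pocket walls and measure sugar uptake with and without alcohol.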